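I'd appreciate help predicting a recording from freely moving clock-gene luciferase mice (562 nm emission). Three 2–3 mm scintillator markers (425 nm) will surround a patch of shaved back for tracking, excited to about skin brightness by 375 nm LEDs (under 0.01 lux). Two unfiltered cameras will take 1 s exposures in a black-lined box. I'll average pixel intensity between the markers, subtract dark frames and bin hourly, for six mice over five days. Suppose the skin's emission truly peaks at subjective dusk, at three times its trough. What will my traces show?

An unfiltered camera adds together all the light it can detect, so your skin pixels will contain luciferase emission plus any marker spill, reflected LED light and skin fluorescence. Dark frames remove the camera's own offset, but leave this extra light.

Could that swamp the rhythm? The markers are small, lie outside the measured area and are only about as bright as the skin, so little light will spread inward. Movement during a 1 s exposure will smear some across the patch, but three small spots contribute little to its average. The lux figure says little about ultraviolet intensity, but the markers are a better guide: light that makes an efficient scintillator glow this faintly must itself be very weak. Skin returns only part of it, ordinary lenses and sensors are less efficient at 375 nm, and the black lining limits scatter. The remaining background is also essentially steady, so it will lift the baseline without moving the peak.

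Your traces should therefore show a clear, roughly 24-hour rhythm peaking near subjective dusk, with troughs near subjective dawn and a peak-to-trough ratio somewhat below three. As a rough illustration, a background equal to a fifth of the trough signal gives 3.2 divided by 1.2, or about 2.7. Posture and blur will add scatter, especially during the active night, but hourly bins across five cycles and six mice should leave the dusk peak easy to see.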